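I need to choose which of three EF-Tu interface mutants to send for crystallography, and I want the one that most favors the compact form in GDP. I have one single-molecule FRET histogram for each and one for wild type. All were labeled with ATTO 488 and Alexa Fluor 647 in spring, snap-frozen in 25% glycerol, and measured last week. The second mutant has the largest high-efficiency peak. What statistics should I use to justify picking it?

Hold off on the ranking until you have measured protein that was never frozen. Thawing labeled EF-Tu can unpredictably produce a population at E = 0.9–1, and glycerol with snap-freezing does not reliably prevent it. With one tube per variant, statistics on bursts cannot separate a mutation's effect from that tube's history.

The apparent compact fraction is f + (1 − f)p, where p is the true fraction and f the spurious one. Hypothetically, a mutant with p = 0.15 and f = 0.20 would read 0.32 and beat an unaffected mutant at 0.25.

1. Book the microscope, then label small amounts of all four proteins just beforehand, ideally from new preparations. Store working portions on ice in darkness, freezing only reserves.
2. Calculate the expected peaks from E = 1/[1 + (R/R₀)⁶]. With R₀ = 53 Å, a compact distance of 41 Å gives about 0.82, close enough for the artifact to overlap.
3. Incubate each protein at 0.5–1 µM with 10 mM GDP, and separately with a nonhydrolyzable GTP analog, for two hours at 37 °C. Skipping this wait can also raise the compact fraction in GDP.
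4. Measure replicates at 50–100 pM in 1 mM nucleotide and 0.1 mg/mL BSA. Each variant needs its own fresh reference, since a mutant may truly be more compact.
5. Open each session with the GDP control, and apply it to every reserve you thaw. Compare the share of doubly labeled molecules above 0.9 with that variant's reference. Relabel if the excess is larger than fresh replicate variation. Do not crop those bursts, because some are real.
6. Check that the analog still drives compaction, then rank using at least three measurements from two purifications per variant.

How often the artifact occurs is not established, and your second mutant may still win. The fresh measurements will tell you.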